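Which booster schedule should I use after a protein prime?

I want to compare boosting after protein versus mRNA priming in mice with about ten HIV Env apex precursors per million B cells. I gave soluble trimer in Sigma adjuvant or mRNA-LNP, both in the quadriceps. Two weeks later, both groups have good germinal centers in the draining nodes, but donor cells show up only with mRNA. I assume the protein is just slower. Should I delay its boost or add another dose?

Establish that you have a prime before scheduling the boost. Apex trimer in Sigma adjuvant can leave rare precursors almost untouched when injected into muscle, and waiting is unlikely to help much. Your booster could then be their first effective exposure, and you would mistake a primary response for poor recall. Those host germinal centers don't prove that intact apex was available.

Repeat the protein prime intraperitoneally, where the same dose can work. Combine 10 μg in 100 μL of PBS with 100 μL of adjuvant, mix for 25 minutes or longer, and inject a day after transfer. Examine spleens on days 8 and 13, then on day 42 for persistence. Use antigen and epitope-knockout probes, and check epitope-specific serum IgG. Leave mRNA in the thigh, and retain intramuscular protein only as a route control. If the spleens are negative, run an intraperitoneal control with roughly 100 precursors per million.

Choose your interval from that time course, and describe the outcome as a comparison of regimens. This route effect is documented only narrowly in mice, so your two protein groups will tell you whether it holds for your trimer.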